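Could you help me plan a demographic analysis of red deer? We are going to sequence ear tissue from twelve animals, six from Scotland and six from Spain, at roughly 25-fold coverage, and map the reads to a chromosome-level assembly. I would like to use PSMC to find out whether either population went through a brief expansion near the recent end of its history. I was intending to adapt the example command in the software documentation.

A brief expansion is just what a known PSMC artifact looks like: one time interval standing far above its neighbors. Whether it appears can depend on how the first intervals are grouped. The example command joins the youngest four. Separating them can remove a spike, but in at least one species it also gives spikes to genomes that had none, which is reason to check both directions in your deer.

1. Prepare one filtered autosomal input per animal, applying the same quality rules throughout.

2. Run `psmc -N25 -t15 -r5 -p "4+25*2+4+6" -o deer_default.psmc deer.psmcfa` for each animal. Do not skip this run, since it is your only way to recognize a spike introduced by splitting.

3. Repeat with `"2+2+25*2+4+6"` and then `"1+1+1+1+25*2+4+6"`, using new output names and otherwise identical settings.

4. Draw twelve panels, each holding one deer's three curves, scaled with the same mutation rate and generation time.

5. Where the curves agree and are free of spikes, stay with the default.

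6. Where a spike is present in some runs and absent in others, do not call it an expansion. Pick the curve that minimizes extreme single-interval peaks for that deer. This is a usable convention, although it has not been shown to beat a single shared pattern for accuracy. A rise spread over several intervals is no reason to reject a curve.

7. Where a spike stays in all three, examine that animal's coverage, mapping and filtering. Treat the period as unresolved unless a different method supports the peak.

8. Before saying that Scottish and Spanish deer differ, plot them all under one pattern and confirm that the contrast remains. Mixed settings can produce a contrast by themselves.

In the paper, state the selection rule, list each animal's pattern and supply the twelve panels. Base your answer about expansion on the features that hold across the patterns.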